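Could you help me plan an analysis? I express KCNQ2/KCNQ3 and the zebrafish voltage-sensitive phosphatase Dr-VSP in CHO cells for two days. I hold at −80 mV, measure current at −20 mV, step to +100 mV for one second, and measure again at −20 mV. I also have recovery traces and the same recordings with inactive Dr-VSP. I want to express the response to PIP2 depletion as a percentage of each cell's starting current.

A starting current is a valid reference only if the phosphatase has not already suppressed it. Rapamycin-recruited enzymes such as Pseudojanin can break this rule because they are catalytically active throughout expression. How much that matters differs from lab to lab, so their users should first compare uninduced current density with dead-enzyme controls.

Your enzyme is switched on by voltage. Dr-VSP needs strong depolarisation and is essentially inactive at the resting potential of CHO cells, at your holding potential and at your test potential. Depletion begins with the +100 mV step, so your planned normalisation is sound.

1. Apply your usual seal and series-resistance criteria to both groups, and subtract leak consistently.
2. Average the steady current at −20 mV just before the large step. Call this the before value.
3. Measure the after value at a fixed, short delay following the return to −20 mV. Allow the capacitive transient to settle, but measure before substantial PIP2 resynthesis.
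4. For each cell, calculate percentage inhibition = 100 × (1 − after / before).
5. Analyse inactive Dr-VSP cells with identical windows. Matching the timing matters most here, because the large step also opens extra channels, which take time to close. These cells show what the voltage step does by itself.
6. Plot recovery relative to the before value. If you repeated the protocol, use sweeps in which the current had returned to baseline, and average them within each cell.
7. Show individual cells and report the difference between active and inactive groups with a confidence interval.

You can interpret that difference as the channel's response to acute PIP2 depletion under this pulse protocol. The recordings you already have are the right ones for the question.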